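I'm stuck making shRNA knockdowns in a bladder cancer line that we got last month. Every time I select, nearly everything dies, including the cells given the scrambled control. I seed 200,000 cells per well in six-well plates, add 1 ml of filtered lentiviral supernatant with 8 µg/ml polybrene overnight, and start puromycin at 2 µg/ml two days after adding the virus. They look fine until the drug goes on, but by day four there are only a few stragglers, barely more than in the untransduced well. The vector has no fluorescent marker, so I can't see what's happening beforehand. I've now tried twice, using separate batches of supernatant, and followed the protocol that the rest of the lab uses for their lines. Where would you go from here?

My best bet is that too few cells are being transduced, either because this line takes up virus poorly or because both supernatants were weak. Next likeliest is that 2 µg/ml puromycin overwhelms even the transduced cells. Losing the scrambled control argues against a knockdown effect.

You can separate these in a week. Transduce your line and one that works in your lab with the same supernatant, then select yours at 0, 0.25, 0.5, 1 and 2 µg/ml, with untransduced wells at each dose. Include a borrowed GFP virus if possible.

- If the established line survives but yours fails at every effective dose, improve delivery. Concentrate the virus 10 to 20 times and spinoculate at 800 g for 60 minutes at 32°C.
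- If both lines die, remake the virus with verified plasmids and healthy 293T cells. Use it fresh, filtered through 0.45 µm PES.
- If a lower dose spares transduced cells, use the lowest that clears untransduced wells in three to five days, starting 72 hours after infection.

If delivery stays poor with good virus, try another envelope before giving up on the line, since an occasional line resists entry through the usual VSV-G yet admits others. There's no guarantee, so first compare one GFP vector packaged with VSV-G and with an alternative such as amphotropic MLV, checking both stocks on the established line.

If GFP delivery is good but selection still fails, the resistance promoter may be weak in this line, so switch to a vector with another promoter or a sortable marker. Test the new line for mycoplasma too, and avoid growing up the stragglers, since a few clones can give misleading phenotypes.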